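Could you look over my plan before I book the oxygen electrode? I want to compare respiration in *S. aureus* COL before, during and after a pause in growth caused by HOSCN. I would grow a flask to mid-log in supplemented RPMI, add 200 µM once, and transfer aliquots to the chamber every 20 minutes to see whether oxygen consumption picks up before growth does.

Change the medium to LB, or you will have no pause to sample. Although avoiding rich broth seems a way to preserve the oxidant, COL in supplemented RPMI is not notably delayed even by 250 µM HOSCN. In LB, your dose should stall it for between one and two hours before normal growth returns.

Add freshly made, quantified HOSCN at an OD540 of 0.5, keeping a buffer-treated flask alongside. Read density with each aliquot to locate the restart, and book the electrode for four hours of sampling from LB.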